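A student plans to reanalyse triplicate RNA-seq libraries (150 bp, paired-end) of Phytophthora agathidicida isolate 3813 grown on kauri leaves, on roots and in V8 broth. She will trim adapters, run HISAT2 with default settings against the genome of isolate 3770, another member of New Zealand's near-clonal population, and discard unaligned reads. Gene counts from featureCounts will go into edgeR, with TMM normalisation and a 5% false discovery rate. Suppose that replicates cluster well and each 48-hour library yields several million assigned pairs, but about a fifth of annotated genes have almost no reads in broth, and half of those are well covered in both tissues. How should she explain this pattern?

A hypha in V8 broth spends its time bathed in dissolved nutrients, with no living cell to penetrate and no defence to suppress. On a kauri leaf or root it meets a surface, digests cell walls, encounters antimicrobial compounds and must extract its food. By 48 hours, advancing tips are probably entering living tissue while older hyphae occupy damaged tissue. Both hosts' tissues therefore call for many genes that broth leaves idle, and the pathogen should still be using them at harvest. A brief transfer before freezing could induce some stress transcripts, but would hardly switch a tenth of the genome between silence and good coverage.

One concern is that kauri reads could masquerade as pathogen expression, since they occur only in the tissue libraries. However, HISAT2 defaults require close matches, and 150 bp conifer reads will rarely meet that standard against an oomycete. The exceptions should mainly be highly conserved housekeeping sequences, which would also be covered in broth. This cannot plausibly account for a thousand or more genes.

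Using another isolate's genome is also a small risk. Near-clonal isolates differ little, and a gene missing or too divergent in 3813 would lack reads in every condition. Coverage in both tissues shows that these genes are present and mappable.

She should explain the pattern as real condition-dependent expression: about a tenth of annotated genes are nearly silent in broth and induced during growth on kauri. They are likely to be enriched for secreted effectors, wall-degrading enzymes and transporters, although some may reflect nutrition or development, so induction alone does not establish a role in virulence. The other tenth may be specific to one tissue, weakly expressed, used at other life stages or misannotated. The edgeR analysis can proceed, with fold changes from near-zero broth counts treated as reliable in direction but imprecise in size.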